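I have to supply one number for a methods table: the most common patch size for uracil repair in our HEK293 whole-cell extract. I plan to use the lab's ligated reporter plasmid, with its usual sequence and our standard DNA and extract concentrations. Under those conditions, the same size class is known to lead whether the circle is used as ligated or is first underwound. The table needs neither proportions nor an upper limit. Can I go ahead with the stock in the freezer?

That stock is relaxed, as ligated circles are, so I should consider whether it could mislead me. It could if I were looking for the longest patch an extract can make, or starting with an unfamiliar extract. In Xenopus egg extract, negative supercoiling can turn a substrate with only one- and two-nucleotide patches into one with mostly longer ones. For a job like that, I would prepare a gyrase-treated half and assay the two together.

Here, though, the comparison I would need is already in hand. With this sequence and this concentration of HEK293 extract, two-nucleotide patches are the largest class on either form. A modest change in the longer classes would matter if I were quoting their shares, but it leaves the winner unchanged, and the winner is all I've been asked for.

I'll keep to the standard concentrations, check that repair has finished, and enter the most frequent size with the substrate and conditions beside it. I'm thawing the relaxed stock and running the ordinary assay without gyrase.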